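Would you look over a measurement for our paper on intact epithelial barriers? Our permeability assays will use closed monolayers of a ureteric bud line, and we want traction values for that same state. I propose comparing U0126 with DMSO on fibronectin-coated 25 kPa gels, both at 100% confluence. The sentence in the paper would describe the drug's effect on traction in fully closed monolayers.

Your two groups are sufficient. A second coverage is needed for broader claims, because in this system U0126-treated cells pull less than controls near 80% confluence and more at 100%, with the controls accounting for the switch. Your question and sentence concern only closed monolayers, so the 80% result has no bearing on them.

Culture both groups side by side with equal exposure, verify closure, and compare root mean square traction across independent repeats. State the confluence in the legend and proceed as proposed.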